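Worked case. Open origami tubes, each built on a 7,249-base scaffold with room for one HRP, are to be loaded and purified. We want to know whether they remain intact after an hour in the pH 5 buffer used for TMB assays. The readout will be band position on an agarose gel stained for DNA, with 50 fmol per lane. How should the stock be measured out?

Protein might be thought to spoil an ultraviolet reading, but one HRP absorbs negligibly at 260 nm beside thousands of base pairs. A subtler issue is that absorbance counts shells, which misleads when the count stands in for the work done inside them. Through vacancies or perhaps confinement, tubes at pH 5 can be fivefold less active than free conjugate with oPD, and worse with TMB. Results vary among labs, with well-loaded closed cages reaching 9–10 times free turnover with ABTS at pH 7.5, so a colour assay needs its own activity check.

This experiment, however, detects stained DNA. A tube gives the same band however fast its enzyme works, and the number of tubes is exactly the quantity required. Measure absorbance at 260 nm, convert to molarity, and load 10 µL at 5 nM per lane, with untreated tubes alongside.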